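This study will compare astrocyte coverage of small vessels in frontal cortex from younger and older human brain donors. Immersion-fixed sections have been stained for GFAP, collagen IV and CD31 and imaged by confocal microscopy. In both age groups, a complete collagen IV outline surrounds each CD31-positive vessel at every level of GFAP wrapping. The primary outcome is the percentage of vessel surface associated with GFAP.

Vessels will be segmented from collagen IV as usual. Such masks underestimate coverage when GFAP-rich segments fail to stain, as often occurs in perfusion-fixed adult rat brain. In this human material, CD31 confirms that the collagen outline is complete, so no substitute mask is required. One contact distance, derived from the offset of clearly apposed processes, will apply to all samples. Coverage will equal 100 × vessel surface within that distance of GFAP / total vessel surface. Age groups will be compared with the donor as the unit of analysis.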